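Can a test pass its controls and still miss its target? A kit for the human hormone gastrin can give a fine standard curve, yet fail to detect raised gastrin in mice. The reason is unsettled, but one possibility is that its antibodies fit the mouse hormone poorly.

With Mycoplasma bovirhinis, a cattle bacterium, we know the reason. Primers based on the reference strain amplify one version of the gene parC beautifully and ignore a divergent second version. In both cases, good performance on the familiar form tells us nothing about the unfamiliar one.

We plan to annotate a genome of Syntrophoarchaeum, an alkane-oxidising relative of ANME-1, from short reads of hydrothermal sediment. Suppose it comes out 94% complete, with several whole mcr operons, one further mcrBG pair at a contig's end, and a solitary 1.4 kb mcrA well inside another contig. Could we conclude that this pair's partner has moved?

Those whole operons are our standard curve: they show that the gene caller finds intact genes. Our conclusion, though, needs it to find partial ones too, and a method can be blind to a changed form. If it skips a remnant, then, as with parC, we count one copy too few. We also invent a relocation.

For this organism I can only raise the possibility. In ANME-1, however, a solitary short mcrA can be a truncated extra flanked by XerC/XerD-type integrases, while the real partner of mcrBG persists as an uncalled fragment. So inspect the solitary gene's neighbours, and search the raw DNA past mcrG in six frames against full-length McrA. A hit, backed by reads across the junction, would argue that the partner never left. If hardly any DNA follows mcrG, leave the question open.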